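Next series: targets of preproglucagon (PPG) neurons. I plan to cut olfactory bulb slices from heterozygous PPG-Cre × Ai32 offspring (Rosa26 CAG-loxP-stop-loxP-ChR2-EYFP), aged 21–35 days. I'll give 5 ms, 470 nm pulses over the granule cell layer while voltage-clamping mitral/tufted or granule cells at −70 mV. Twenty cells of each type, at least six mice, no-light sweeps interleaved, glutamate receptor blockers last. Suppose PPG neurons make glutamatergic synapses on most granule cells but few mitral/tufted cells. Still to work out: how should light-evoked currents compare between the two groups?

A 5 ms pulse should fire ChR2-expressing PPG cells and their axons, releasing glutamate onto their targets. At −70 mV, NMDA receptors are largely blocked by magnesium, so a connection should appear mainly as a fast inward AMPA current, beginning within several milliseconds of light onset. Interleaved dark sweeps will give the rate of chance events in that window.

Ai32 permanently labels any cell that has ever expressed Cre, so could a recorded cell carry ChR2 itself and mimic a connection? Its photocurrent would begin almost instantly and survive glutamate blockers. The planned recordings will distinguish that from a synaptic response.

Excited granule cells may also release GABA onto mitral/tufted cells. Those currents would be later and more variable, and small if chloride reverses near −70 mV. Glutamate blockers would remove them too, so I will use latency and jitter alongside block to identify direct input.

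I will compare the fraction of cells responding, then amplitudes among responders, keeping track of which mouse each came from. Twenty cells per group should resolve a contrast as large as, for illustration, 15 responders versus 3. Connection frequency alone does not predict the amplitude in a connected cell.

I expect short-latency inward currents, abolished by glutamate blockers, in most granule cells and only a few mitral/tufted cells. Averaged over all recorded cells, the excitatory response should be larger in the granule group, with most mitral/tufted cells showing no direct current.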